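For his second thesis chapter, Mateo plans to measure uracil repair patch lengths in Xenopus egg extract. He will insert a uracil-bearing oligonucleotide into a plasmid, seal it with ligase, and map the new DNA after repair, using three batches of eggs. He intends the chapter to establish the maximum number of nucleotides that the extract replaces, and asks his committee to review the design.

The design cannot establish a maximum, because all of Mateo's substrate will be relaxed. In this extract, a uracil plasmid whose patches end by the second nucleotide when relaxed gives about two-thirds longer than that when negatively supercoiled. Additional egg batches would simply repeat the omission.

He should divide his ligation, treat one half with gyrase and the other without, and verify both on an intercalator-free gel. Both then need complete repair at identical DNA and extract concentrations. We recommend approval with this paired assay added, and with any differing distributions reported by topology.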